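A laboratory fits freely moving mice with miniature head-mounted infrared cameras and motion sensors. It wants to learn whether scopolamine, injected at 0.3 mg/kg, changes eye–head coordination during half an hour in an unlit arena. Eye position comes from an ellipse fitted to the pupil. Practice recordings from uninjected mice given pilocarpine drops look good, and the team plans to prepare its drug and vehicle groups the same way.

A pupil fit needs a visible edge, and two opposing muscles determine where that edge lies: a muscarinic sphincter and an adrenergic dilator.

**1. Will the practice preparation carry over to the drug group?**

It probably will not. Scopolamine reaches the iris and blocks pilocarpine's target, leaving a wide pupil whose edge can disappear behind the lids. Carbachol or a larger dose would compete for that same target while making systemic effects likelier. The dilator, however, can still be weakened. Brimonidine does this by activating alpha-2 receptors, which reduces noradrenaline release.

**2. How should the team prepare the animals?**

Every recorded eye should receive brimonidine 0.2%/timolol 0.5% as well as pilocarpine, in vehicle and baseline sessions too. Treating only the difficult eyes would make the effects of drops and injection inseparable.

Dose and timing have not been validated, so begin with a pilot under scopolamine in the unlit arena. Give 1–2 μL of brimonidine/timolol with the injection, wait five minutes, and give about as much 1–2% pilocarpine. Blot away the excess both times. Allow about 15 more minutes before recording, and plan to be done by 90 minutes after injection. Adopt the least amount that preserves the fit for the whole half hour.

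**3. What must be checked before the results are believed?**

Measure pupil diameter in both groups and adjust the calibration accordingly. Compare recordings made equally long after injection. Follow temperature and alertness, because absorbed brimonidine may sedate and timolol may slow the heart. Running vehicle mice with the combination and with pilocarpine alone will help reveal such effects. Weak compensatory eye movements may be real, since scopolamine can reduce vestibulo-ocular gain by around half.

Finally, inspect the videos to confirm that the drops help. Their superiority to pilocarpine alone is reported from practice rather than measured, and each ingredient's contribution is unknown.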